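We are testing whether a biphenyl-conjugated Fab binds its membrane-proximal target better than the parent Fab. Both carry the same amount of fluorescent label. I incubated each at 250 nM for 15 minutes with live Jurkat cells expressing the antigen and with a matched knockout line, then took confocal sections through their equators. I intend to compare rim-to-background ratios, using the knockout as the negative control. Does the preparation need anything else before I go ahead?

No, your design is suitable. Aromatic conjugates can give misleading signal when bare, cholesterol-rich synthetic vesicles stand in for cells, and those vesicles benefit from about 3 mol% PEG2000-lipid as an artificial coat. You imaged living cells with their own glycocalyx, so there is nothing to replace. Calculate the ratios from images taken at identical settings, compare each Fab between the two lines, and then compare the Fabs across independent experiments. Should the conjugate stain healthy knockout cells more than its parent does, treat that as real off-target binding.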